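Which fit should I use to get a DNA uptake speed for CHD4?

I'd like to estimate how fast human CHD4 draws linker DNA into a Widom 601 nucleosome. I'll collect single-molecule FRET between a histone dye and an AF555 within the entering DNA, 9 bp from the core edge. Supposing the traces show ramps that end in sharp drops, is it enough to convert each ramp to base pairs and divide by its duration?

Collect ramps with CHD4 alone and with CHD4 plus non-hydrolysable AMP-PNP before you fit any speed. On your type of nucleosome, binding itself creates gradual ramps reaching approximately half the height seen in ATP, with sharp drops about as common. Your calculation would therefore give a speed for an enzyme that has no energy supply.

Process those controls exactly as you process the ATP data, and compare the rises over time. Only the portion beyond the controls can be put down to hydrolysis. Don't treat a drop as the end of a motor run or use it to infer distance.

AF555 at that site also makes sliding less complete, so even the ATP-dependent portion may not represent unlabelled DNA. Experience differs between labs, so find out for your construct: remodel matched samples with and without the dye, resolve them together on a native gel and use a single stain.

Base your kinetics on the extra rise with ATP, and if the gel shows a reproducible deficit, report them as those of a dye-impaired substrate.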